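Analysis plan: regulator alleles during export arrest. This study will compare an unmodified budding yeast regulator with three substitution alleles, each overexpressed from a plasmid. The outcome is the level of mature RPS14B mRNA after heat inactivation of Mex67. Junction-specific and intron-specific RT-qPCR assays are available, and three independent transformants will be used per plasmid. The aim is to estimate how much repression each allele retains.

**Primary strain.** Estimates will come from mex67-5 rrp6Δ. In mex67-5 alone, the nuclear exosome may degrade retained RPS14B mRNA even with empty vector, compressing the differences between strong and weak alleles. Removing Rrp6 is intended to restore a measurable pool. Every plasmid, including empty vector, will also enter wild type and both single mutants.

**Cultures.** Cells will grow in selective medium at 25°C to early log phase. After baseline sampling, half of each culture will move to 37°C.

**Harvest rule.** An empty-vector pilot will cover 15, 30, 60 and 120 minutes, with one hour as the provisional choice. Residual cytoplasmic mRNA will be estimated as 2^(−t/h), where t is elapsed time and h is half-life. We will adopt the earliest time at which that RNA has largely cleared and the spliced signal permits measurement of a severalfold decrease. Heat transiently represses ribosomal protein genes, and several hours at 37°C can deplete spliced RNA in rrp6Δ itself, so the time cannot be assumed.

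**Quantification.** Spliced and unspliced RNA will each be normalised to SCR1, with all reactions in their quantitative range. Their ratio will not be treated as splicing efficiency, because decay affects both.

**Estimate.** Repression will equal 1 − S(allele)/S(empty vector), where S is normalised spliced RNA matched for strain, temperature and time. Baseline repression will be reported beside it, since the regulator is present before arrest.

**Conditions for interpretation.** The supporting evidence is qualitative and narrow, and findings elsewhere are mixed. We will therefore require that:

1. Deleting RRP6 increases the target in blocked empty-vector cells.
2. The unmodified regulator reduces that recovered signal.
3. In situ hybridisation confirms nuclear retention in the double mutant.

If the control remains near the detection limit, absent repression will be recorded as uninformative, and decay by another nuclease, such as Rat1, will be considered. If the target proves abundant in mex67-5 alone, that strain will suffice.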